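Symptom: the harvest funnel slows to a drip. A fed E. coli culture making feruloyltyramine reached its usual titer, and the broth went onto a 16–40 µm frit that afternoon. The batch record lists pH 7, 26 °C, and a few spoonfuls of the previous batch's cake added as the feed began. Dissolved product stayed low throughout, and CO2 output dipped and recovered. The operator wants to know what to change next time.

The cake added at feed start is the likely culprit, because it acted as seed. Seeding keeps dissolved product low but can make this broth clog filters, without increasing titer or preventing the respiration dip. Pure crystals are no cure. Next time, add no solid, let dissolved product overshoot to roughly 1.5–2 mM and precipitate by itself, and again filter fresh. Seeds may spread growth over many fine particles, but that is unconfirmed and the evidence is thin. Check by comparing filtration time and recovery for equal volumes from both batches.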